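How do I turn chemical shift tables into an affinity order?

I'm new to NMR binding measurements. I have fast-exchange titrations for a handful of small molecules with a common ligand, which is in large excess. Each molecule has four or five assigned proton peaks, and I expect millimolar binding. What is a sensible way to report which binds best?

It is tempting to fit one peak per molecule, but another peak may give another order. Averaging the constants is also risky, because small or nearly straight responses often produce extreme values.

Begin by fitting δ = δ₀ + Δδmax·L/(Kd + L) to every nonexchanging proton, with L as the ligand concentration. Graph log Kd against total observed movement, and ask whether the big, saturating responses agree.

If they do, refit each molecule's peaks simultaneously with one Kd and peak-specific δ₀ and Δδmax. Rank on that value, accompanied by a bootstrap interval and the individual estimates. If they clash, look for pH changes, metal binding or a drifting reference, and give an apparent Kd for each proton. A molecule showing only straight lines cannot be placed.

Now redo the ranking with one proton missing at a time. Say that A beats B only if it always does, and otherwise name the proton that flips them. Back up anything important with a different experiment, particularly for amino acid–nucleotide binding, where pooling hasn't been validated.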